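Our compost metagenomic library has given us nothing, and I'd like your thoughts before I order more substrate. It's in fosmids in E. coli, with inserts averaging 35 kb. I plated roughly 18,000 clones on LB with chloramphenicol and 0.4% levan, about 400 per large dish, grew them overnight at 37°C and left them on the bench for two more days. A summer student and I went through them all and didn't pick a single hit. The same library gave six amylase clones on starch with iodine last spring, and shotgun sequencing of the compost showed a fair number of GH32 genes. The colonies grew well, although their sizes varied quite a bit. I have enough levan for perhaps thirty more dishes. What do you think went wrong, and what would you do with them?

My best bet is that hits went unrecognised. Were you looking only for clearing? Partial digestion by an endo-levanase can make high molecular weight levan agar cloudier, so recheck any surviving plates and pick colonies with turbid halos too. Your levan may behave differently, so confirm by TLC of melted plugs, looking for oligosaccharides in the halo but not in distant agar.

Also, you don't mention developing the plates, and 0.4% levan gives little contrast. Iodine won't stain it, but flooding with 95% ethanol precipitates it, leaving clear halos.

Spend two dishes on spots of a known levan degrader or endo-levanase, incubate, note any cloudy or clear zones, then flood for up to an hour. Develop your old plates too. If the control works, rescreen with copy-number induction if your vector allows, giving five days at 28°C for enzyme to leak out. Score daily and replicate before flooding, because ethanol kills.

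If that yields nothing, poor expression or release is next likeliest, and many GH32s only attack sucrose or inulin anyway. Reserve a third of the levan to test pooled lysates for reducing sugars, or clone likely levanases from your shotgun data.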